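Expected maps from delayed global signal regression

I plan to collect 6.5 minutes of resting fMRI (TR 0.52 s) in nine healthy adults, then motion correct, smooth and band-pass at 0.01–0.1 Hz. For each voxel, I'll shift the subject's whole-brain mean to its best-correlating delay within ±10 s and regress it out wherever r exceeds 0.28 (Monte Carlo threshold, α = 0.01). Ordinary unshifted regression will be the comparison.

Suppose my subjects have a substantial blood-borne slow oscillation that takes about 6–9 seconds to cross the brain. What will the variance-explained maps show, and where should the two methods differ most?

The delayed regression maps should show widespread explained variance, highest in grey matter and large veins, and greater overall than with unshifted regression. The methods should differ most where the oscillation is strong and arrives well before or after the brain average. That means especially the late-draining superior sagittal, straight and transverse sinuses, along with the earliest-perfused regions. Grey matter near the average delay should look similar under both methods.

The reason is that the whole-brain mean is a blend of shifted copies of the oscillation, timed roughly to the bulk of grey matter. A transit of 6–9 seconds puts the extremes roughly 3–5 seconds from that reference, comfortably inside your search window. For a component at 0.05 Hz, a 3-second offset is 54 degrees of phase, so unshifted regression captures only about a third of the variance that an aligned regressor would. At 0.02 Hz it still captures about 85%, so the faster components contribute most of the gain. Your 0.52-second TR samples these delays well. White matter often lags too, but its low blood volume gives a weaker signal, so absolute gains will be smaller and more voxels will miss the threshold.

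Choosing the best delay does improve the fit even for noise. Your duration and bandwidth give roughly 70 independent samples, so chance gains should typically be a few percent of variance, and isolated voxels just above r = 0.28 (about 8%) deserve little weight. By comparison, a voxel with half its variance explained after alignment could gain roughly 10–30 percentage points from correcting a 3-second offset. Chance fitting is too small to account for that, so the main differences should follow the brain's pattern of early arrival and late drainage.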